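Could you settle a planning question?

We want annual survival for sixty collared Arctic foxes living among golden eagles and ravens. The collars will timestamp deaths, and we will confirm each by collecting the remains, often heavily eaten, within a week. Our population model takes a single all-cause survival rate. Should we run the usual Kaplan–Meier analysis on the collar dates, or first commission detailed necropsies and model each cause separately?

**Reply**

Remains that have been fed on can mislead, because the meal destroys evidence of the killing. Eagle victims may lose their neck and shoulder wounds, keep an intact skull, and have ribs severed as though by a mammal. Sometimes only feathers in the mouth, probably from biting back, point to the attacker.

That may well happen to your foxes, but it only moves deaths between categories, and your model adds all the categories together. A fox counts as dead on the same date whoever killed it.

Take the first option. Enter the confirmed deaths at their collar dates, censor survivors as usual, and report annual survival with its confidence interval.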